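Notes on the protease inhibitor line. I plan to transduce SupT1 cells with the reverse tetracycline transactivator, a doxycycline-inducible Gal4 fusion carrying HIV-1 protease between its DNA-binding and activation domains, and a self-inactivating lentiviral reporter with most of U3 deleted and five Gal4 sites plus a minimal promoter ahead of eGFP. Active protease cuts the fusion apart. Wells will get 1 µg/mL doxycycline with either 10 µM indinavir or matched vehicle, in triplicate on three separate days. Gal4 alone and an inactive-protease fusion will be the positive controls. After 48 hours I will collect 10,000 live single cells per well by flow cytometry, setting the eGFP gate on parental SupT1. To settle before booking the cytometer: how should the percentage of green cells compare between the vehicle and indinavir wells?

Doxycycline induces the fusion, which activates eGFP only while its two Gal4 domains remain joined. Active protease separates them, and indinavir prevents that cut. Could the reporter glow without Gal4? The U3 deletion removes the viral enhancer and promoter, and a minimal promoter is weak, so leak should be slight. Any leak at particular integration sites will be shared by both treatments, which use the same cell population, so it cannot create a drug effect.

The percentage of green cells should therefore be much higher with indinavir, moving towards the inactive-protease control, while vehicle wells stay close to background. I can book the cytometer as planned.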